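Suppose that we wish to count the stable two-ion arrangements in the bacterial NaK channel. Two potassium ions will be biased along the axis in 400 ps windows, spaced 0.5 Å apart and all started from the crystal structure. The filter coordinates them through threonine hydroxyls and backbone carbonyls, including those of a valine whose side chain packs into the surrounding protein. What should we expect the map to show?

Notice that some of the coordinating atoms belong to residues whose movable parts lie outside the pore. A buried group may turn over far too seldom for a short window to average it. If its orientation also affects the site, the calculated energy depends on where it happened to be, and overlap along the biased coordinate gives no warning.

The valine could connect the two in this way, with its χ1 influencing the tilt of its carbonyl. We should expect a plausible-looking map that may miscount the wells. Whether NaK actually suffers, and in which direction, has to be checked. The ground for suspicion is the exchanger CLC-ec1, where a free Phe357 torsion can conceal a stable pair of chlorides.

A side chain need not touch an ion to control its map, provided that its backbone does. Begin by plotting each filter residue's torsions in every window and subunit. Where flips are rare or track occupancy, recompute the map once per rotamer, with a restraint just stiff enough to hold it, and unbias each set separately. Then obtain the torsional profile with the sites empty, singly occupied and doubly occupied. Count the wells for each rotamer, and confirm that each occupancy favours the rotamer that stabilizes it.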